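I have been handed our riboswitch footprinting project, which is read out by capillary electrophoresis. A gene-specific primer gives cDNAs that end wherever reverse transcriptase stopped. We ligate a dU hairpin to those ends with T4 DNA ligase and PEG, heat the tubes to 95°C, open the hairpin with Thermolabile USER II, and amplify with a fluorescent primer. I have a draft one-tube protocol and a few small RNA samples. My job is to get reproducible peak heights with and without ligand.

What catches my eye is that the one-tube draft asks USER II to work in the heated ligation mixture. The detector is different from a sequencer, but the chemistry is the same, so I expect around nine in ten ligated hairpins to stay shut. Weak peaks would then rest on very few starting molecules.

I dislike putting small samples on a column, but losing about a tenth to get most of the rest opened is a good trade. I will top up each 20 µL ligation to 50 µL, bind it to silica suited to short single strands, and recover it in 16 µL water. Then come 2 µL of 10× CutSmart, 2 units of USER II in 2 µL, 15 minutes at 37°C, and another cleanup. I should also confirm that our dU sits in the stem, since loops cut worse.

Free adapter would falsely reassure me, because it cuts well in ligation buffer. Instead I will ligate, heat and purify a defined-length mimic, run equal digested and undigested portions on a denaturing gel, and calculate cleavage from the intact band as 1 − (digested / undigested). Recovery of my shortest cDNAs needs its own check.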